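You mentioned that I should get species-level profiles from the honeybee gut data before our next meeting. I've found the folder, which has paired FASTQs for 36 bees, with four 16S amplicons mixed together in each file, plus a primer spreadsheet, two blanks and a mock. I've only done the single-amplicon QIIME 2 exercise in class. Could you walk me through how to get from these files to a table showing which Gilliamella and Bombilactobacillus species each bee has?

The approach is to split the reads by primer pair, run your class workflow on each region, then compare the species calls. Work through the mock first, since you know what it should contain.

1. Get each region's primers and expected length from the spreadsheet, and find the mock's composition. Import all 39 samples into QIIME 2 with a paired-end manifest.

2. Run qiime cutadapt trim-paired four times on that import, each time with one pair in --p-front-f and --p-front-r, plus --p-discard-untrimmed. If reads begin directly with the primer, prefix it with ^ to avoid internal matches. The four outputs together should contain most of your reads.

3. Run DADA2 separately on each region. The two truncation lengths should total at least 20 bases more than the trimmed amplicon. Heavy losses at merging usually mean you cut too much.

4. Download BEExact, a curated bee-associated 16S database. For each region, use feature-classifier extract-reads, train a naive Bayes classifier and classify your ASVs. Check which species have identical sequences there, because that region cannot separate them.

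5. Check that the mock gives its expected members, and use unexpected reads to set a detection cutoff. Inspect the blanks, but don't automatically delete bee taxa found there, as they may have leaked from real samples.

6. Run qiime taxa collapse at species level, export, and convert with biom convert. Calculate relative abundances before filtering to your two genera. Older references list Bombilactobacillus as Lactobacillus Firm-4, including L. mellis and L. mellifer.

7. Make one row per bee and one column per species. Mark a species present when a region that distinguishes it passes your cutoff, and record how many regions agree. Don't add counts across regions, since they amplify differently.

For a single combined abundance profile, the Sidle plugin is an option afterwards. It usually sharpens identification, but it fits read counts, so uneven amplification can add candidates for some species. Check its calls against your single-region results.

Gilliamella apicola and G. apis can be hard to separate by 16S, so keep an unresolved column for each genus, and bring the mock results and any conflicting calls to our meeting.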